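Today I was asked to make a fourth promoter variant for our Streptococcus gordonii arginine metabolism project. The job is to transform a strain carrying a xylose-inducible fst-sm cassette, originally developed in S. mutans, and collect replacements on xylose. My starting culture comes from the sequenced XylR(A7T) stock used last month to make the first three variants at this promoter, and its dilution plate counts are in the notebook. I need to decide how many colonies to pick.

Do I need to compare cassettes first? That matters when the variant, strain, or locus changes, because one repressor residue can turn good selection into none in a related species. A7S in place of A7T would do that in S. gordonii.

Here, though, I have the same sequenced clone that has already delivered edits at this very site. Only the incoming DNA is new, so last month's counts apply. I will transform as usual with a no-DNA control, pick the same number of colonies as before, confirm marker loss, and sequence the promoter.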